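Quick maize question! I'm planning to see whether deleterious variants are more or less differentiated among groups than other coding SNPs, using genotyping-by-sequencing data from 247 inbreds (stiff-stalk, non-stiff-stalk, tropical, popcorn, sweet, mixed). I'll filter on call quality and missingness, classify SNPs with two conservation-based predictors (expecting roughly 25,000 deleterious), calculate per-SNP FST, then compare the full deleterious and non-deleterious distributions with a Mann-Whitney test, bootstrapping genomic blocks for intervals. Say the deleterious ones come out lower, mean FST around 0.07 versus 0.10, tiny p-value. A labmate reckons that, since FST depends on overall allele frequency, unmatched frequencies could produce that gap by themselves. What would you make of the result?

Your labmate's point turns on how tightly frequency limits FST. With six equally sized groups, an allele at 1% overall can reach only about 0.05, even if confined to one group, and an allele at 2% only about 0.10. The exact limits depend on group sizes and estimator, but they sit right around your means. Purifying selection keeps deleterious alleles rare, so that class should contain more SNPs that cannot reach high FST. As a rough illustration, if rare SNPs average 0.03 and common ones 0.15, raising the rare share from 42% to 67% moves the mean from 0.10 to 0.07. That is a plausible difference between these classes. Mann-Whitney and block bootstrapping would show that the gap is consistent without explaining it.

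I also considered what the processing does besides generating genotypes. The restriction enzyme drops haplotypes with altered or methylated sites, PCR introduces occasional false rare alleles, and alignment to B73 favours stiff-stalk-like reads. Your filters should limit these effects, and dropout and mapping bias should act fairly similarly on both coding classes, so they are unlikely to create a 30% gap. Surviving false calls are disproportionately likely to look deleterious, but they mostly add to the same excess of rare variants. The filters themselves do nothing to equalize frequencies.

I would side with your labmate. The gap most likely reflects, largely or entirely, the greater rarity of deleterious alleles, and it does not show that they are unusually evenly shared among groups. Compare the classes within narrow minor allele frequency bins, using exact allele counts at the rare end, or resample non-deleterious SNPs to match the deleterious spectrum, keeping your block bootstrap. I expect the difference to shrink substantially or vanish. Only what remains would be evidence of different differentiation beyond the effect of frequency.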